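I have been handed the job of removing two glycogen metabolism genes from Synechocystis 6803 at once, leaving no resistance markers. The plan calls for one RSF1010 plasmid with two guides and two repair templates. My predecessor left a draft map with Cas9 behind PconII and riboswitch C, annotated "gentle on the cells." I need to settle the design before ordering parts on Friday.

I see the appeal of that draft, since Cas9 made before induction kills transformants. But I need to clear two loci from about twenty chromosomes each, and that takes ample enzyme once induced. PconII reportedly edits poorly, and C manages to leak despite its low output. I want a strong promoter under tight control.

I will therefore join Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. The benefits of promoter and leader have not been separated, so I will keep both. No LacI or IPTG is required. Each guide gets a donor with arms near 350 bp. Because RSF1010 lingers without selection, I will also add PnrsB driving MazF, with an LVA tag to limit early toxicity. The host provides the nickel regulators.

I will select transformants without theophylline, alongside a control that expresses no Cas9. Then I will suspend three fresh colonies separately to OD730 0.2 and plate fivefold dilutions with and without 0.25 mM theophylline. Doubling that would only cost survivors.

After 10–14 days I will test green, unbleached colonies for wild-type alleles at both loci, restreaking mixed ones on inducer. Double edits are very variable, so I should pick generously. Support for this design covers few loci, and I will judge any variant by its own yield, meaning the fraction surviving times the fraction of survivors edited.

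Scarce transformants would point to leak, and little killing to weak cutting or escape mutations. I would change guides first. If a position is fixed, an overly strong guide calls for LVA-tagged Cas9, and a weak one for E* with Ptrc carrying the BBa_J23104 −10 box.

Finally, I will plate on nickel and confirm plasmid loss, expecting it in roughly a quarter to three quarters of colonies.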